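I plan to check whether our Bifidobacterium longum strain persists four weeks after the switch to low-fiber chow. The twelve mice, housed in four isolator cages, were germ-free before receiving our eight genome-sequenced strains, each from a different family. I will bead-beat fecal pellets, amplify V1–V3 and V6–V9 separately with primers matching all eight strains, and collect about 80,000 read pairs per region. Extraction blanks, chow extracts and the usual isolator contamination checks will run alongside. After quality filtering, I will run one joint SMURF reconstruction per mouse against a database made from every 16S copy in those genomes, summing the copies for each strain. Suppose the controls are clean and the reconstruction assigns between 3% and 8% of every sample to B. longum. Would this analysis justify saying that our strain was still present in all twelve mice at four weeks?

Your claim depends on whether anything other than your strain could account for 3% to 8% of every sample. At your depth, that corresponds to thousands of read pairs per mouse, so the alternative would have to be a substantial source of sequence.

Misassignment is a real concern when SMURF has to divide reads among close relatives that look alike in the amplified regions. Your eight strains come from different families, however, and should differ at many positions in both regions. Occasional sequencing errors or chimeras will not turn that much of another family into Bifidobacterium. The method may struggle to apportion reads among nearly identical 16S copies within one genome, but you sum those copies, so the ambiguity disappears from your answer.

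Could the reads belong to a different B. longum? In conventional mice, 16S could not settle that, and a restricted database might give a relative your strain's name. Here the identification comes from the animals' history. They were germ-free, received only one B. longum and lived in isolators whose checks were clean. Your blanks and chow extracts also count against reagent and dietary DNA, while leakage between indexed samples is ordinarily far too small to explain several percent in all twelve.

Sequencing does detect dead cells, but gut contents turn over in hours, so leftover inoculum could not sustain this signal for four weeks without growth. Cage mates may reseed one another by eating feces, which would matter if you claimed twelve independent demonstrations of stable colonization. You are claiming only that each mouse carried the strain. Likewise, differences in lysis, amplification and copy number can shift the percentages away from true cell proportions, but they cannot produce an absent organism.

So yes, with those results you can say with high confidence that your strain was present in all twelve mice, across four cages, four weeks after the switch. I would run the analysis as you have planned it.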